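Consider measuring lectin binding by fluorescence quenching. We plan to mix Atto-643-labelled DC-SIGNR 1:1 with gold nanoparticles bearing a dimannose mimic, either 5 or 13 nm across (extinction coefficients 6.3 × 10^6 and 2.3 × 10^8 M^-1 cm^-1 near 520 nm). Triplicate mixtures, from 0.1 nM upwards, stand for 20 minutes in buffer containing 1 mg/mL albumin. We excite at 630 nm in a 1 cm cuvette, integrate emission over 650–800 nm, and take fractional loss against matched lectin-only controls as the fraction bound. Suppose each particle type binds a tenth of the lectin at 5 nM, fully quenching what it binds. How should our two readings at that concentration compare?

We might expect both readings to show a 10% loss, since each particle type silences a tenth of the lectin. However, gold also absorbs the excitation light and the emission from unbound lectin, and our lectin-only controls do not share this inner filter effect.

At 5 nM over 1 cm, the absorbance near 520 nm is about 0.03 for the 5 nm particles and 1.15 for the 13 nm particles. Working in the red helps, but the gold spectrum has a long tail. As a rough estimate, the larger particles retain a tenth of their peak absorbance at 630 nm and a twentieth where the dye mainly emits, giving 0.12 and 0.06. With light travelling about half a centimetre in and half out, we detect 10^(−0.09), or roughly 80%, of the fluorescence. The unbound 90% therefore gives about 73% of the control signal. For the smaller particles, the optical loss is only around 1%.

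Our readings will therefore differ despite identical binding, at roughly 11% apparently bound for the 5 nm particles and 25–30% for the 13 nm particles. We would wrongly conclude that the larger ones bind more tightly, and triplicates would simply reproduce the error. We should measure each mixture's absorbance at the excitation and emission wavelengths and multiply its fluorescence by 10^((Aex + Aem)/2), which should bring both readings back to about 10%.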